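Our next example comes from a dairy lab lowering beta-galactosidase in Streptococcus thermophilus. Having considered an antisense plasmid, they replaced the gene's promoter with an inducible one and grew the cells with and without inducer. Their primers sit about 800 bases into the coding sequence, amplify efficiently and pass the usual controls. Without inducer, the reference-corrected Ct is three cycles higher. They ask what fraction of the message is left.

The promoter swap is the detail to notice. These cells simply start fewer transcripts, and no antisense is pairing with them. Had they used that plasmid, downstream RNA might have outlasted the bound site and hidden the knockdown. Results on this vary between labs, so you would check with primers straddling the targeted region's edge.

Here, the existing amplicon is fine. Take ΔΔCt as three, calculate 2^(−3), and report that about one eighth of the induced level remains.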